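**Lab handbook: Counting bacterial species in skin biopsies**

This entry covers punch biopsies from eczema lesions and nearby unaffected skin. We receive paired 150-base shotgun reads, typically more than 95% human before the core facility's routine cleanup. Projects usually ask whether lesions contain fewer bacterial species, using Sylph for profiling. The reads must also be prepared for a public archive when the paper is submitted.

With so much human DNA, many bacteria in these biopsies sit near the detection limit, where host filter stringency can govern the count. Strict filtering can cost about two-thirds of detected species, even after routine cleanup. That estimate rests on nasal data and Sylph alone, so steps 2 and 3 are essential for skin.

1. Store the incoming reads with restricted access. They contain patient sequence, and you will need them again.
2. Make two Bowtie2 outputs against T2T-CHM13: default end-to-end, and `--very-sensitive-local` with mates unpaired. Keep a pair only if neither mate aligns. Sharing a reference isolates the effect of the settings.
3. Profile both with the same Sylph configuration. Record 1 − (sensitive count / default count) per biopsy, along with Shannon diversity and evenness. Direct counting is necessary because viral simulations and Bray-Curtis distances can look reassuring while rare species vanish.
4. Model each species' abundance with filter as a fixed effect and biopsy as a random effect. This finds consistent depletion while respecting the pairing.
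5. Compare estimated average nucleotide identity for surviving species. A fall hints at removed bacterial reads, and a rise hints at removed human interference. Examine several, since this is a heuristic and limited evidence suggests low-GC genomes suffer more.
6. For important missing species, map discarded reads to their genomes and to the human genome. Widely distributed, full-length bacterial matches point to real loss, whereas superior human matches point to an artefact. Either is plausible, so neither count is the accepted truth.
7. Present the lesion comparison under both filters, and reprocess any outside data to match. Otherwise, a software difference can pass for a disease effect.
8. Archive the sensitive version, because default GRCh38 cleanup can leave enough sequence to reveal sex. Do not claim anonymity because a repeat of the same filter finds nothing, as that check is circular.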